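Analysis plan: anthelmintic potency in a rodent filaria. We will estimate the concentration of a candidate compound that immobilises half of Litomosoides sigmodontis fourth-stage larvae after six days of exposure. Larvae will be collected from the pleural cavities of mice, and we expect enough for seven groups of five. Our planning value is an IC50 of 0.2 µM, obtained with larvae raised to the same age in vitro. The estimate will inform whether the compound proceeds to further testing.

Convention would centre the doses on 0.2 µM, but this assumes that rearing leaves sensitivity unchanged. Cultured heartworm larvae are stunted despite remaining motile, and can be around two logs more sensitive than host-reared ones. Support for this is limited and comes from another species, so we will allow for a large shift and determine its size directly.

Groups will receive vehicle or nominal concentrations of 0.2, 2, 10, 30, 100 or 200 µM, extending to 1,000 times the planning value. A prior precipitation check in complete medium will set the usable maximum. Vehicle will match the highest solvent concentration. Cultured larvae will be tested concurrently, with additional lower doses, and both populations will be assessed for length and moulting.

For each population, percentage immotile at concentration C will be fitted as bottom + (top − bottom) × C/(IC50 + C). We will report the IC50 ratio when both datasets straddle 50%. Responses remaining below 50% will yield only a lower bound, and fits without an upper plateau will be termed approximate. A high IC50 alone will not exclude animal testing.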